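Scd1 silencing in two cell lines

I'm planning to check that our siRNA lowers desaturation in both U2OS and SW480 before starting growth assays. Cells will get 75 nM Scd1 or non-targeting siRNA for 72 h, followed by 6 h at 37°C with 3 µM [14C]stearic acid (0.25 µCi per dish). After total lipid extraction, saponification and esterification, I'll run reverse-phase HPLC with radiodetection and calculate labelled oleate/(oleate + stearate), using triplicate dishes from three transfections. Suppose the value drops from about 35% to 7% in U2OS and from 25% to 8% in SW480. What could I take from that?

This assay measures the fraction of recovered C18 label converted from stearate to oleate within each dish. If silenced cells take up more or less tracer, product and substrate counts scale together, so the difference largely cancels. Uptake would have to swamp the enzyme to mimic falls this large, which is implausible with only 3 µM stearate.

You could conclude that the siRNA strongly lowers desaturation in both lines, by about 80% in U2OS and 68% in SW480. U2OS converts more at baseline, and both end at a similar low level, consistent with some remaining Scd1. Provided the three transfections agree, you have the functional confirmation needed to start the growth assays.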